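A dark band appears at the same height on Western blots probed with antibodies from two suppliers. It can still be the wrong protein, probably because both antibodies recognize overlapping regions and cross-react with the same bystander.

Similarly, two methods of building evolutionary trees can put a lake bacterium in the same wrong genus, because both start from one slightly misaligned set of sequences. In both examples, a single flaw produces what looks like corroboration.

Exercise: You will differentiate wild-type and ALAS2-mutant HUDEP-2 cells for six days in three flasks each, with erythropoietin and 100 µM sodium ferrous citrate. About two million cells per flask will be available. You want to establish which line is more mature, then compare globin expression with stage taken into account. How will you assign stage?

Solution: Ask whether one fault could fool all your chosen tests. The customary pair, CD71 and CD49d, resembles the two antibodies or tree methods, with the cells' metabolic defect as the common exposure. Under heme deficiency and iron loading, both markers can be low in a morphologically younger culture, although iron's responsibility is unproven. Flow cytometry could rank your lines backwards.

Base the ranking on coded May-Grünwald-Giemsa cytospins, counting proerythroblasts and basophilic, polychromatic and orthochromatic forms chiefly by nucleus and size. Test it with 1 mM 5-aminolevulinic acid during differentiation, which bypasses ALAS2 and should increase mature forms. Compare globin without marker sorting, using an earlier wild-type sample, for example day 4.5, whose morphology is no further advanced than the day 6 mutant's.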